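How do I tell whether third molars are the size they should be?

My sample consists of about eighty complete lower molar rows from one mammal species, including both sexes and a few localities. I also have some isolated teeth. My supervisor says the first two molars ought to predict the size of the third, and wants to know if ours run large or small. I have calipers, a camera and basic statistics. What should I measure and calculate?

Best answer: The prediction is the inhibitory cascade, M3 = 2M2 − M1, and you should test it twice, using length and area from the very same teeth. Picking just one is tempting, but they can give opposite answers. A broad second molar pushes up the predicted area, while a slender third pulls down the observed area, and length registers neither. There is no established winner between them.

Start by taking each tooth's greatest mesiodistal length and buccolingual width more than once. Their product estimates area. You can add traced outlines for irregular crowns, but keep the lengths, as nobody has established that tracing removes the conflict.

Check your sexes and localities before combining them. Suspect a mixture if a ratio's coefficient of variation tops roughly 15%, though that guide fails if some animals lack third molars.

Then do the following for each measure.

First, get every individual's D = (M3 − 2M2 + M1)/M1 and resample individuals for a 95% interval on the mean. Above zero means an oversized third molar.

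Second, run a reduced major axis regression of M3/M1 on M2/M1, looking for slope 2 and intercept −1.

Third, see whether the teeth vary as predicted, taking measurement error into account:

- Var(M3) = 4Var(M2) + Var(M1) − 4Cov(M1,M2)
- Cov(M1,M3) = 2Cov(M1,M2) − Var(M1)
- Cov(M2,M3) = 2Var(M2) − Cov(M1,M2)

That takes at least 40–50 complete rows. Four or five isolated teeth per position can approximate mean ratios, but tend to exaggerate variance.

Finally, give your supervisor a direction for length and a direction for area. Merge them into one statement only if both intervals clear zero on the same side. Failing that, study the width ratios before invoking development. The reversal and the isolated-tooth figure come from only one species, so your two answers may well agree.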